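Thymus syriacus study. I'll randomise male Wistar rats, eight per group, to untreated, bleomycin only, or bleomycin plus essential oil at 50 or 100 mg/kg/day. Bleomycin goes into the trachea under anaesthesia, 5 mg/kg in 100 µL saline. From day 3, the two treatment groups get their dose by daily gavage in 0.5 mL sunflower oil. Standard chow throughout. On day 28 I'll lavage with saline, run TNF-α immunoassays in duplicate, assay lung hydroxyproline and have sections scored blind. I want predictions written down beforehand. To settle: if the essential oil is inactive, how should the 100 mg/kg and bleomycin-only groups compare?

If an inactive essential oil ended up looking protective, the place to look would be the sunflower oil and daily gavage, since the bleomycin-only rats get neither.

The carrier supplies vitamin E and linoleic acid, which could in principle alter inflammation. However, 0.5 mL provides roughly 4 kcal, about 5% of daily intake, and roughly 0.2 to 0.3 mg of vitamin E. That is less than the chow already supplies and around 1 mg/kg, far below usual pharmacological antioxidant doses. The linoleic acid is a more substantial addition, but these rats are already replete, and it has no dependable antifibrotic action. Starting on day 3, after the initial oxidant injury, the carrier is unlikely to remove enough fibrosis to show with eight rats per group.

Gavage could push the other way through stress or aspiration of oil. Competent dosing at this volume should have little effect, and appreciable aspiration would probably show as lipid-laden lesions in occasional animals.

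Write down that, if the essential oil is inactive, the 100 mg/kg and bleomycin-only groups should be about the same, with ratios near 1 for hydroxyproline and TNF-α and similar fibrosis scores. Both should exceed untreated rats in hydroxyproline and histological score, although TNF-α may have fallen towards baseline by day 28. Giving the bleomycin-only group plain sunflower oil would tidy the comparison, but it would not change my prediction.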